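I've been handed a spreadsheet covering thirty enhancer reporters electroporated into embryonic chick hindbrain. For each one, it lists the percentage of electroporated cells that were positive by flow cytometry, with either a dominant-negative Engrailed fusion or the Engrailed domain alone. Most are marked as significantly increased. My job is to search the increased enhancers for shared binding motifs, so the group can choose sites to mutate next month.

My motif search will only be as good as its input list, and so many increases make me cautious. The fusion could be lifting reporters generally, which the Engrailed-only comparison wouldn't remove. I might then find motifs common to any active enhancer and send everyone off to mutate the wrong sites.

First I need a hindbrain enhancer from an unrelated cell type that this factor doesn't specifically control. It needs the same backbone and countable signal under both effectors. If the sheet lacks one, I'll request a run alongside the candidates. An enhancerless vector could stay blank regardless, so it won't substitute.

I'll calculate F as mean percentage with fusion over mean with Engrailed alone, then S = F(candidate) / F(reference). Only significant risers with S clearly above 1 in two independent experiments enter my search. I won't borrow a fourfold cutoff, since little is known about how background varies.

The other risers get labeled indistinguishable from background. Some may respond weakly, so I can't treat them as proven negatives.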